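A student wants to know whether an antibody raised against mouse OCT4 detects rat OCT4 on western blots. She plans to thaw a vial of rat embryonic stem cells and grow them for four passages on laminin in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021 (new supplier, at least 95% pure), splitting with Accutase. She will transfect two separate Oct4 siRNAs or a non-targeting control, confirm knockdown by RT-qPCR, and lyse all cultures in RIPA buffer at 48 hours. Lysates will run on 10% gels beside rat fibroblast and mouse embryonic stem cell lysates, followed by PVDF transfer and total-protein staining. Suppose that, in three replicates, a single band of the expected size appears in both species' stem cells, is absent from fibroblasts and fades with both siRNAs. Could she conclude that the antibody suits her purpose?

The useful test is whether anything other than rat OCT4 could plausibly produce that whole pattern. Size alone would be weak evidence, since many proteins run at roughly 40 to 50 kDa. Absence from fibroblasts helps only so far, because they differ from stem cells in many proteins. The knockdown is the stronger comparison, since it uses the same rat cells, medium, transfection and harvest time. Two separate siRNAs are unlikely to share an off-target effect, RT-qPCR confirms that the intended transcript fell, and total-protein staining would expose uneven loading or transfer.

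Losing OCT4 does start differentiation, so other stem cell proteins could also decline within 48 hours. To mislead her, though, the antibody would have to miss rat OCT4, despite its close similarity to the mouse protein, while recognising a different protein of the same size that also depends on OCT4. That is a strained explanation. Mouse material is another possible source of signal, but she is growing the cells on laminin, and any feeder fibroblasts carried over from the vial would be diluted by four passages and would not express OCT4.

The culture conditions deserve a thought as well. Rat stem cells can be sensitive to strong GSK3 inhibition, so 3 µM CHIR99021 may encourage some differentiation, and a new supplier could bring different potency or impurities. This would matter in a study of self-renewal. Here, the control and knockdown cultures share the compound, and the main danger would be losing OCT4 expression and wrongly rejecting the antibody. A clear band that responds to both siRNAs shows that enough expression remained.

Given those results, she could conclude that the antibody detects rat OCT4 on western blots under these conditions, and I would go ahead as planned. The risk that the band is another protein seems small, and I am confident in that reading. It would not establish performance in staining or immunoprecipitation, but her question does not require that.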